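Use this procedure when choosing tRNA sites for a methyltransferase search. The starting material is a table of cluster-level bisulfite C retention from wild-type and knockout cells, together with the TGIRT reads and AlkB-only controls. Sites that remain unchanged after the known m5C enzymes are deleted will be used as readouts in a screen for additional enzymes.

1. Mark candidates where some expressed members encode U. Modified U20, probably acp3U, withstands AlkB and often reads as C, so its signal would also survive m5C enzyme knockouts.
2. Distinguish members by other positions, since the candidate base is unreliable. In AlkB-only reads, multiply the U members' share by their C-read rate to predict false retention.
3. Screen only sites that clearly exceed this prediction or retain C in independently identified C members. Otherwise, you may seek an enzyme for nonexistent m5C.
4. Avoid simply scaling by the C members' share, which promotes these artefacts.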